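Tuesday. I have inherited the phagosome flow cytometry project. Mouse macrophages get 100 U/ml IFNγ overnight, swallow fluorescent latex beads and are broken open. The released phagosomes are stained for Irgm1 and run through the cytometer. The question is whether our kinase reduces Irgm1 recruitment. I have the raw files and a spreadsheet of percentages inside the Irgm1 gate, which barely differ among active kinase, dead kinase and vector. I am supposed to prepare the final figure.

What would a real loss look like here? A bright population could slide a long way down the axis without leaving the gate. I need the fluorescence per phagosome, so I will gate single beads on scatter and bead colour alone, then subtract the background from Irgm1-deficient samples.

Reanalysis will not be enough, though. Every file comes from strongly induced cells, where there may be more Irgm1 than the kinase can handle. Using a cytometer does nothing about that.

I need a fresh vector series at 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml. Then I will run all three lines at the first dose reliably above background, another below the plateau, and 100. Detector settings stay fixed, with nothing off scale, and I will blot for comparable Irgm1 expression.

The figure should show histograms and 1 − (active mean / vector mean) against dose, with intervals across independent preparations. Masking is only a possibility here. A gap that opens at low doses, and is absent with dead kinase, would support it.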